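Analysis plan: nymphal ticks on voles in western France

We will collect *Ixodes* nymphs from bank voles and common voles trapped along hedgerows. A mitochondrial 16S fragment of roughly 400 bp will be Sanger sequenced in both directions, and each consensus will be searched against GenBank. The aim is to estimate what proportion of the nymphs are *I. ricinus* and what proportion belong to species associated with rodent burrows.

Top hits will serve only as candidate names. *I. acuminatus* is plausible on these hosts, and its 16S is a 100% match to mitogenome JN248424.2, which is labelled *I. ricinus* but clusters with *I. acuminatus* at this locus. Copying that label would inflate the *I. ricinus* proportion under any identity threshold.

Reference coverage will be established first. We will retrieve several independently identified 16S records each for *I. ricinus*, *I. acuminatus*, *I. trianguliceps* and the other regional candidates, also searching synonyms, including the proposed synonym *I. redikorzevi*.

References, consensus reads and top hits will then be trimmed to the amplicon, aligned and analysed by maximum likelihood with bootstrapping. An assignment will require that the nymph and its hit both fall within the named species and that no plausible competitor is unrepresented.

All cuticles will be retained. Nymphs failing either condition, including those whose best hit is JN248424.2, will be tabulated as provisional and added to a species total only once morphology and COI support the assignment.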